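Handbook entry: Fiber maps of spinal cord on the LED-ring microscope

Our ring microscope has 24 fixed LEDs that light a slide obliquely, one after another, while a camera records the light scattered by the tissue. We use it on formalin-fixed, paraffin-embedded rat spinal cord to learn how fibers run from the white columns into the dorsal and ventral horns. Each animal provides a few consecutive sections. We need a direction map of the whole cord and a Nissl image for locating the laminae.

The usual approach is to clear slides in xylene before imaging, but this sacrifices the horns. Scattering comes from refractive index differences, and a dewaxed, unstained section is nearly transparent. White matter remains measurable while gray matter sinks into noise, and staining brings back only part of it. This holds for computational scattered light imaging (ComSLI) with fixed LEDs just as with a rotating lamp, so **scan while the section is still in paraffin.**

1. Cut at about 5 µm, float onto glass, and dry below the wax's melting point as a precaution.
2. Keep the slide away from xylene, alcohols, stains and solvent-based mountants. The wax probably raises the contrast around fibers, including unmyelinated ones.
3. Clean the bare glass, because dust and scratches also scatter.
4. Light at about 45° with each LED in turn, giving a full circle in 15° steps. Choose one exposure on the waxed section and use it throughout. It may be a tenth or less of your stained-slide setting, which could saturate the camera.
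5. Divide each frame by a blurred, normalized diffuser image from the same LED, so uneven lighting does not mimic a peak.
6. Find peaks about 180° apart in each pixel's angular profile. Fibers scatter perpendicular to their length, so each pair gives the orientation (φ₁ + φ₂)/2, modulo 180°. Several pairs indicate crossings.
7. Before dewaxing, confirm that the horns show clear pairs and coherent directions that recur in the next section. Good columns do not prove gray matter sensitivity.
8. Now stain and rescan for anatomy, checking that white matter directions agree. Compare animals only at the same preparation stage.

The gray matter benefit rests on limited, mostly qualitative evidence, so check it against a dewaxed neighboring section. The maps include all oriented structures, whether or not they are axons.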